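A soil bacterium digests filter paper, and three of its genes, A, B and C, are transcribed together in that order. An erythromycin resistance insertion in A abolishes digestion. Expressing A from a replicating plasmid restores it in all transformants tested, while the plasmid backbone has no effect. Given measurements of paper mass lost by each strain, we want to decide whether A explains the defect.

Write digestion as F(a, d), where a represents functional A and d represents expression of B and C, with 1 meaning present and 0 absent. The wild type gives F(1, 1). An insertion that blocks onward transcription gives F(0, 0). To show that A suffices for rescue, we need to observe F(1, 0).

Now consider what transformation can produce. A plasmid that remains separate gives F(1, 0). One that crosses over within A, downstream of the insertion, places its promoter and intact A before B and C. This can give F(1, 1) with erythromycin resistance retained. A double crossover that removes the insertion also gives F(1, 1).

The observed recovery is therefore:

F(1, d) − F(0, 0) = [F(1, 0) − F(0, 0)] + [F(1, d) − F(1, 0)].

Only the first bracket belongs to A alone. The second could contribute anything from none to all of the total, and weighing paper cannot separate them. The backbone lacks the homology to change d, and replication cannot help if d changes in every clone. Recombination is an inferred explanation of unknown frequency, so d must be measured. The procedure follows from this.

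1. Determine d by immunoblot or RT-qPCR for B and C in the digestion cultures of wild type, mutant, backbone control and rescued clones.
2. Establish each rescued clone's structure. Primers outside the cloned region detect repair, and vector-to-chromosome PCR detects integration, which finding free plasmid cannot exclude.
3. If d remains zero, the second bracket vanishes and A suffices. Otherwise, only the operon is implicated.
4. In that event, vary the terms separately. Complement an unmarked in-frame deletion from a distant site with little shared sequence, or supply only B and C to the insertion mutant. Confirm expression afterward.
5. If available, test an equally polar allele that preserves A's function. It supplies F(1, 0) independently, and normal digestion argues against downstream loss alone causing the defect.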